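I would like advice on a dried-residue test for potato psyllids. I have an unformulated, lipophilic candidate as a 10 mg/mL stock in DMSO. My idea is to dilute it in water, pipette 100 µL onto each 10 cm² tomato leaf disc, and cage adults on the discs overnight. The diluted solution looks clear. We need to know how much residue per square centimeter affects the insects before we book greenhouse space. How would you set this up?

Make your dilution water 0.01% Tween-80 for every treatment and control. A clear solution can still leave a deposit that delivers very little to the insects. Without surfactant, even a heavy residue may seem harmless when a small fraction of it would otherwise work, probably because spreading and uptake on waxy surfaces are poor.

Prepare the diluent by bringing 1 mL of 1% (v/v) aqueous Tween-80 to 100 mL with water. Make a threefold series of your compound in DMSO, then bring 10 µL of each solution to 10 mL with diluent. For the control, use 10 µL of pure DMSO. Everything now contains 0.1% DMSO and the same amount of surfactant.

Residue equals concentration times applied volume divided by area. Your top solution is 10 µg/mL, so 100 µL over 10 cm² leaves 100 ng/cm². Use a pilot to adjust that range.

Spread the liquid evenly, let it dry, and confine the adults to the treated face. Keep the discs on moist agar. About ten insects per level in each of three cohorts is reasonable.

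Extend your overnight exposure, since residues may need two days to kill even with surfactant. Record intoxicated and dead insects separately at 24, 48 and 72 hours. Control deaths should remain under 10%. Before fitting the response, correct with (T − C)/(1 − C), where T is the fraction dead on treated discs and C is the fraction dead on control discs. Quote the vehicle and scoring time with your estimate.

Few compounds have been examined this way, and the surfactant level has not been optimized. Check the benefit, and that leaves and insects tolerate it, by running equal residues with and without Tween-80 against their respective blanks. An effect seen only with Tween-80 identifies a formulation limit. Turn to heavier deposits, other adjuvants or solvents, synergists or injection only if both versions fail.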